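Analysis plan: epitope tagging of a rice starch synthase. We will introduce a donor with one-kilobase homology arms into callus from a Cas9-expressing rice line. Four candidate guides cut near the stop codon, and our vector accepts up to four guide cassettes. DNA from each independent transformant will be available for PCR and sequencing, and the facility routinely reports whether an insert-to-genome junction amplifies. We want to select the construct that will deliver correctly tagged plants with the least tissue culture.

We will adopt one cassette of the best guide by default and judge any alternative by its yield of full-length precise alleles. Filling the vector may add no cutting where one guide already works well, and it can lower precise yield severalfold, whether the guides are identical or different. The facility's junction rate can stay high throughout that loss.

Guide ranking. We will measure indels for each guide separately in about twenty transformants of our own Cas9 line, since rankings from all-in-one vectors may not transfer.

Primary outcome. An event will count as precise only if primers outside both arms amplify the correct full-length allele. The rate p is the number of precise events divided by all independent transformants screened. Junction positives will be reported separately.

Decision rule. If the single cassette gives a few percent precise events, we will keep it. If it gives well under one percent, we will try the runner-up guide alone and a construct with three or four cassettes. Multiple cassettes may also be considered if guide testing proves impossible, and they may share a U6 promoter. The original construct will accompany every alternative.

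Comparison. We will ask whether added cassettes raised both indel frequency and precise yield. Precise counts will be compared by Fisher's exact test, or by a trend test across cassette numbers. Rankings based on a handful of events will remain provisional.

Screen size. We will produce about 3/p transformants for a 95% chance of at least one precise event, which means 150 if p is 0.02.

Limits. This working rule rests on sparse Arabidopsis evidence, and findings elsewhere are mixed. Rice or stronger Cas9 expression may behave differently. Anyone following this plan should check the rule with a small parallel transformation before extending it to other targets.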